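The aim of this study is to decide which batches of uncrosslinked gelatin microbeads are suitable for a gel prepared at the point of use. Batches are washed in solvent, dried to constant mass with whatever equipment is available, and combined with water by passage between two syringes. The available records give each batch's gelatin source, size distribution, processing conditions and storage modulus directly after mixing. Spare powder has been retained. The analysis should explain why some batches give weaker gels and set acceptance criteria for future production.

Drying history will be the first explanatory factor examined. Simply ranking batches by modulus could reject sound material, because high vacuum slows wetting even at room temperature. Shear bonds beads only after their surfaces hydrate, so a slow-wetting powder probably misses much of a brief mixing period. Equally dry batches can therefore gel very differently.

1. We will classify batches by drying pressure, temperature, duration and humidity. Any finishing vacuum step will count as vacuum exposure.
2. We will time the absorption of a 20 µL water droplet on each powder. About one second is the target, and several seconds will flag slow wetting.
3. Every vacuum-dried, slow-wetting or weak batch will be tested with and without a 60-minute rest in water before mixing, using three replicates per condition.
4. Each replicate will contain 400 mg of beads and 1.6 mL of water, and will receive 100 back-and-forth cycles at one per second and 25 °C. Storage modulus will be read immediately with parallel plates at 25 °C, 1 Hz and 0.5% strain.
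5. We will exclude air, count cycles exactly, and compare batches only at similar bead size. Each of these factors can shift stiffness severalfold or more.
6. The primary outcome will be the rested modulus divided by the immediate modulus. A ratio clearly above one, with stiffness restored to the level of comparable good batches, will indicate delayed hydration. A weak batch with a ratio near one will be investigated for other causes.

Batches that recover will be retained with instructions for an hour's soak, which will also be the default for vacuum-dried stock. Powder intended for immediate mixing will be spread thinly and dried with ventilation for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, then sealed without vacuum. Acceptance will require stable mass, prompt droplet uptake and adequate stiffness on immediate mixing.

Support for this drying effect is limited to one porcine type A gelatin. Other gelatins, moderate vacuum, freeze-drying, desiccant storage and humid air will each be judged by their own droplet and resting results.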